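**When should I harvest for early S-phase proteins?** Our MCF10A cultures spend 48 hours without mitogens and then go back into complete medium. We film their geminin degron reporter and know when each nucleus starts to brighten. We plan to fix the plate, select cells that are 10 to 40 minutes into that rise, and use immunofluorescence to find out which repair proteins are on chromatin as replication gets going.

These cells are in their first cycle after starvation. In that cycle, MCF10A cells begin detectable EdU incorporation about an hour after reporter onset, although the two roughly coincide in cycling cultures. Your window would mostly select cells without detectable synthesis. Move it to d + 10 through d + 40 minutes, provisionally taking the delay d as 60 minutes. That figure has limited support, so check it. Pulse filmed cells with EdU for 10–15 minutes, fix immediately, and find how long after onset median EdU rises and stays above G1 background.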